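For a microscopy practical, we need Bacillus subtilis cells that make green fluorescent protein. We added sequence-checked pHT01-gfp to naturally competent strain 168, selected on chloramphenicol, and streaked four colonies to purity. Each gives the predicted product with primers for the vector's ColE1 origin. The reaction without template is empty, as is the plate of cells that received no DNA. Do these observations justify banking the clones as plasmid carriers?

The decision rule can be derived by tracing where each observation could come from.

1. **A band requires a template.** The possible sources are free vector, integrated vector, the host's own chromosome, and stray DNA. A reaction inside the backbone gives the same product from all four.

2. **Growth requires an inherited resistance gene.** Competent Bacillus takes in linear single strands, so rebuilding a circle usually depends on rare plasmid multimers. If the chromosome shares substantial sequence with the vector, recombination provides a second way to keep the marker.

3. **A resident backbone therefore undermines both observations.** This happens in WB800 and WB800N. They carry integrated pBR322-derived DNA comprising bla, the ColE1 origin, much of tetA, and cat, which neo disrupts in WB800N. Their cells can be PCR-positive and resistant without holding any free plasmid. With such a host, one must see the plasmid itself in a miniprep and digest.

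4. **The recipient here is 168.** It never acquired that insertion. The host chromosome drops out as a source of ColE1 product, and there is no resident backbone to capture the vector.

5. **The routine precautions cover the remaining alternatives.** Streaking dilutes away leftover transforming DNA, the empty reaction argues against reagent contamination, and the bare plate shows that the antibiotic stops untransformed cells.

6. **Replicating vector remains as the straightforward explanation.** The rule for this experiment is thus the customary one: accept a purified colony if it is resistant, its band is the right size, and the negative controls are clean.

All four clones meet that rule. Grow them with chloramphenicol and freeze glycerol stocks. Before the practical, induce a fresh culture with IPTG and view it beside untransformed cells to choose an exposure time. No additional investigation of the plasmid's location is called for.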